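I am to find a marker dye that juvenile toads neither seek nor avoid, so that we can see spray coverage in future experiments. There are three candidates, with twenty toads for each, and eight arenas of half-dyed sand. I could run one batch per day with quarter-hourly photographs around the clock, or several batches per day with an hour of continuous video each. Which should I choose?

I notice that I will be selecting on a negative result, and that the faster schedule declares it very early. A sluggish reaction passes for no reaction if I leave before it develops. Pharmacologists risk this when choosing a nonresponsive cancer line as a comparator: a line unaffected by an MTAP enzyme inhibitor after six days can be very sensitive after twelve.

My supposedly neutral dye could be that comparator. If the toads haven't settled within the hour, I might approve a dye they dislike, and later blame their avoidance on whatever we mix with it. I don't know that any of these dyes repels them. But some pesticides give roughly even occupancy for an hour and clear avoidance over a day, so a short null cannot clear a dye. Nor can its confidence interval cap what happens later.

I'll take the 24-hour runs, with infrared for the night. Quarter-hourly scoring should cost only about a percentage point in the mean, which is trivial beside losing 23 hours. Before accepting a dye, I'll check that the toads visited both sides and that cumulative occupancy has steadied near 50%, and record longer if it hasn't steadied.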